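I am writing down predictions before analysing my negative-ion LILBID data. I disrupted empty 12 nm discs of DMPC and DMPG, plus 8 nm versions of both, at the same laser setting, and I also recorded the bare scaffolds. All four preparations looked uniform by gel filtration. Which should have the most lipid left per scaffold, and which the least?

Most people rank by gas-phase headgroup bonding, which wrongly puts PG first. Expect large DMPC discs to retain most and small DMPG discs least. At 12 nm, DMPG should keep a little over half as many as DMPC, and shrinking either disc removes several. PC stays high across common chains, whereas PG catches up with dioleoyl tails, where PC, PG and PS tie.

These sizes are tentative, so check yours with N = (loaded width − bare width) / lipid mass, using full monomer widths at half maximum in daltons.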